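A plant engineer would naturally assume that the best time to harvest is when introduced genes are most active. Yet I read that leaves making the bioplastic PHB can seem empty at that point, probably because polymer builds slowly. A second gene delivery and a harvest on day thirteen give measurable product. My takeaway is that a quick indicator can't set the deadline for a gradual outcome.

Now to my own job.

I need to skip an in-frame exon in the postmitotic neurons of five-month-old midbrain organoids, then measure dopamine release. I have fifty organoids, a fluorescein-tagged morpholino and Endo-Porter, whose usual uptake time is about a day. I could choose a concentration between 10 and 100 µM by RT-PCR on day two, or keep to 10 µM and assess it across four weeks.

Day two rests on a fast preliminary step, and whatever follows that step may still be barely started. Uptake is my version of gene activity, and skipped RNA is the product. I could wrongly find 10 µM inadequate, then mistake high-dose injury for a dopamine phenotype.

I prefer the second route. Mature retinal organoids can accumulate skipping for a month after one low dose, and more with weekly dosing, while 25 µM already brings toxicity. Whether midbrain behaves similarly needs checking. I'll compare one 10 µM dose with four weekly ones, include control oligos, and assay skipping and lactate dehydrogenase release weekly. If week four is highest, I'll extend the run before considering a stronger dose.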